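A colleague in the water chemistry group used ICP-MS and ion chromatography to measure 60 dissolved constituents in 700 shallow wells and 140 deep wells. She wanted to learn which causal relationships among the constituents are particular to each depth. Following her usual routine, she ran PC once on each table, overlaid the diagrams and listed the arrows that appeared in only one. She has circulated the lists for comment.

Most people would start with this overlay and then, on noticing the unequal counts, trim the shallow wells to 140 for everything. The overlay mistakes weak common relationships for shallow-only ones. Blanket trimming curbs that error but also erases true shallow-only relationships, which is usually the greater harm.

I recommend rebuilding the two lists separately. For the shallow list, resample each table many times with replacement, keeping 700 and 140 rows respectively, and rerun PC. Score every arrow by its appearance rate in shallow fits less its rate in deep fits.

Trimming does belong in the deep list. Start from the same deep rates and deduct rates from many random selections of 140 shallow wells, made without replacement. No deep information is surrendered, and the deduction tends to be smaller, so AUROC should be similar or better.

Before publishing, she should test both rankings and choose thresholds on synthetic well data with known differences. This advice rests largely on sparse linear Gaussian systems, and its behavior with unmeasured common causes, such as bedrock type, is unknown.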